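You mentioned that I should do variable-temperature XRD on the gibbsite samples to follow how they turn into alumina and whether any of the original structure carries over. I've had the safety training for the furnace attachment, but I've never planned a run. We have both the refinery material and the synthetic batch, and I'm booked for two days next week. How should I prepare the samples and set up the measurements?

Give each material one day, using identical packing and heating programmes. Beforehand, collect room temperature patterns and, if possible, TGA to locate the transitions. Check particle sizes too, because coarse gibbsite traps steam and forms more boehmite, which could explain differences between your batches.

- Sieve both to a common size range if they overlap, avoiding hard grinding. Spread a thin, level layer without pressing, since the plates orient easily.
- Ask about the temperature limit and calibration, and get an empty holder scan. Platinum is useful because an alumina holder can mimic your product.
- With copper radiation, scan 10 to 70° in roughly 0.02° steps, taking about ten minutes with a strip detector. Use a gentle, constant air flow.
- Scan at room temperature, every 20 °C from 200 to 400 °C, then every 100 °C to 1000 °C. Ramp at 5 °C/min through dehydration and 10 °C/min elsewhere, settling for five minutes before scanning.
- If permitted, continue to 1100 and 1200 °C for alpha alumina, then rescan after cooling. Allow about eight hours plus cooling.

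Expect gibbsite's 18.3° peak to disappear around 250 to 350 °C. Boehmite may appear near 14.5°, then give gamma alumina around 500 °C, followed by delta and theta. Fine gibbsite tends to go through chi and kappa instead. Broad, weak patterns are normal here, so spend spare counting time around 500 to 800 °C. The bed will also sink as it loses about 35% of its mass, shifting the peaks, so use parallel beam optics or height correction if available.

These scans establish the phase sequence, but only hint at structural inheritance. To test that, heat separate portions to about 350, 600 and 900 °C and use TEM with electron diffraction to relate the product's orientation to the original plates. SEM alone shows only whether the shape survives. The same furnace preparations are your fallback if time runs short or the attachment can't reach alpha.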